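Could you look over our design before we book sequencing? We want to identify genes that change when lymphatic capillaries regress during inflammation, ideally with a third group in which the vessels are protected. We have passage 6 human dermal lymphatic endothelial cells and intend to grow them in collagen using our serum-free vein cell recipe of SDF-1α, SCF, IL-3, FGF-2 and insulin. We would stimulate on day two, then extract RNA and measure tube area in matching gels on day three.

Add forskolin, IBMX, SB239063 and tubacin to all three groups from their first feed. With the vein recipe alone, your baseline would consist mainly of cords that already appear to be breaking down, so the sequencing would say little about the loss of vessels. With the drugs, expect branched tubes with lumens by 48–72 hours, even without VEGF-C or phorbol ester.

1. Mix the cells into collagen I (2.5 mg/mL) at 2 million/mL, and let it gel for half an hour.
2. Have Medium 199 ready with insulin-containing Reduced Serum Supplement II, FGF-2 (50 ng/mL), and SDF-1α, SCF and IL-3 (40 ng/mL each).
3. Add IBMX (100 µM) and the other three drugs (10 µM each), and feed at once. Keep a few gels on factors alone, and film both conditions from seeding.
4. At 48 hours, refeed with factors and drugs. For the regression group, also add TNFα (10 ng/mL), IFNγ (10 ng/mL) and thrombin (1 µg/mL). Together these cause regression despite the drugs.
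5. Give the protected group the same challenge, but swap tubacin for TCS HDAC6 20b (10 µM) and include the GSK3β inhibitor SB415286 (25 µM). Add unchallenged gels with this mixture, since it may alter transcription itself.
6. At 72 hours, harvest RNA and fix the matching gels. Verify lumens in CD31-stained confocal cross-sections, and score tube area at preselected coordinates.

Do an imaging pilot before paying for libraries, because the recipe has support from just one laboratory and no numerical effect size. Stay within three days, as we don't know how long the networks last.

Treat unchanged genes cautiously, since the drugs may suppress their responses. For any that matter to you, remove the drugs at 48 hours in additional gels and compare challenged with unchallenged samples.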